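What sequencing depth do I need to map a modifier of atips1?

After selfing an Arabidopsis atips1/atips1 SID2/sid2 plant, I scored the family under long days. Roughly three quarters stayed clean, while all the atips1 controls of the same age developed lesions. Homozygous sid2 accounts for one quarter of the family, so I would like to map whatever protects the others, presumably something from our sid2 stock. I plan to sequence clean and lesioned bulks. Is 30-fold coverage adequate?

Run a SID2 genotyping PCR before buying any sequencing, because your ratio needs no additional gene. Although sid2 is ordinarily recessive, one copy can prevent atips1 lesions. Selfing then gives one quarter lesioned SID2/SID2 plants, one half clean heterozygotes and one quarter clean sid2 homozygotes. Your bulks would probably just lead you back to SID2.

Genotype individuals from both classes. Under dominant suppression, lesioned plants should have two functional copies, and clean plants should be heterozygous or homozygous mutant at about 2:1. Also test your exact lesioned and clean counts against 1:3 as well as 3:1. Your controls make failed induction an unlikely explanation.

An unlinked suppressor makes a different prediction: a good number of clean plants would be SID2/SID2, and some heterozygotes would have lesions. Mapping becomes worthwhile if you find such clean plants and their protection is inherited under matched induction.

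The evidence for dominance covers only one allele combination, so let your genotypes decide. They will also identify which clean plants are true double mutants worth saving.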